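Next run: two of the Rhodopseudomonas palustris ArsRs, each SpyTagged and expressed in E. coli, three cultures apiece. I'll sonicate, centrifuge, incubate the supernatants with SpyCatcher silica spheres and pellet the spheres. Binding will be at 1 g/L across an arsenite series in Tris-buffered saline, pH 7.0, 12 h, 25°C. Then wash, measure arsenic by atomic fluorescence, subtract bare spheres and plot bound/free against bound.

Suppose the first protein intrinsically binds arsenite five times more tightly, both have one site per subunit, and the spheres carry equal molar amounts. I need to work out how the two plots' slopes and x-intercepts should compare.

SpyCatcher captures tagged ArsR covalently, so pelleting enriches it and leaves most of the lysate behind. Could leftover host material matter? Glutathione and other soluble thiols mostly leave with the supernatant, and adsorbed proteins should offer few tight arsenite sites compared with the captured ArsR. Both preparations also share that background, so it is unlikely to obscure a fivefold difference.

For one class of site, bound/free = (Bmax − bound)/Kd. The slope is −1/Kd and the x-intercept is Bmax. I expect two descending lines, with the first protein's about five times steeper and its y-intercept about five times higher. Equal loading and one site per subunit give them the same x-intercept.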